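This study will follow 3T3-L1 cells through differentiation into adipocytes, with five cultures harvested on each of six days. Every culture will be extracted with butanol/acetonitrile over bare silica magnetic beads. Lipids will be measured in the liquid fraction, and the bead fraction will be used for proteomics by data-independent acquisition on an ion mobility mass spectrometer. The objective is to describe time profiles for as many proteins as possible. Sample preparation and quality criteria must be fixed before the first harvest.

**Digestion choice.** We will use heat-stable rapid trypsin at 60 °C. For protein aggregated on silica by this solvent, it is expected to identify around a quarter more proteins than standard trypsin left overnight at room temperature. Our acquisition method cannot compensate for peptides that are never recovered from the beads.

**Preparation.** All time points will be handled identically.

1. Cells equivalent to 100 µg of protein will receive 420 µL of cold n-butanol:acetonitrile (3:1) and 1 mg of 400 nm beads in 80 µL of water.
2. Tubes will be sonicated cold for five minutes and rested on ice for five, and the lipid fraction will be withdrawn on a magnet.
3. The beads will receive 100 µL of rapid digestion buffer supplemented with 5 mM TCEP and 20 mM chloroacetamide.
4. Digestion will use rapid trypsin at 1:25 enzyme:protein for 60 minutes at 60 °C and 1,000 rpm. This economizes on enzyme across 30 samples and should give nearly the depth of 1:10 for 40 minutes. No benefit is expected from extending it.
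5. Recovered supernatants will be acidified with 50 µL of 2.5% trifluoroacetic acid and desalted.

**Verification.** Existing support is slim, and the size of the gain may differ with our cells and instrument. Before harvesting, we will divide pooled cells into eight equal portions. Four will follow the procedure above, and four will receive standard trypsin at 1:50 for 14 hours at 23 °C. This will compare whole protocols and will not isolate the effect of time or heat.

**Decision rule.** Protein and peptide identifications, sequence coverage and replicate coefficients of variation will determine the final choice. Missed cleavages will be reported only as a secondary measure. Because they ignore material still on the beads, selecting for the lowest rate could commit the entire time course to the shallower preparation.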